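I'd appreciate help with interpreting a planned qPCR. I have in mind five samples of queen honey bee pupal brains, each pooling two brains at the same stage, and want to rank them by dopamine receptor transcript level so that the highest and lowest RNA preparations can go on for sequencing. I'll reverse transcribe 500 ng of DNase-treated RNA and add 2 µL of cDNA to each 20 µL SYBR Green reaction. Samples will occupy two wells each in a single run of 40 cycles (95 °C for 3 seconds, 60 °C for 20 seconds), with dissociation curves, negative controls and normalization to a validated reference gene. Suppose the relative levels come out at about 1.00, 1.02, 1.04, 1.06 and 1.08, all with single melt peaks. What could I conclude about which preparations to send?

The ranking depends on how the differences compare with the precision of the assay. With near-perfect doubling, the full span from 1.00 to 1.08 corresponds to 0.11 cycle, and neighbouring samples differ by about 0.03 cycle.

Good qPCR wells typically scatter with a standard deviation of roughly 0.1–0.2 cycle. Averaging duplicates reduces this, but subtracting an equally noisy reference restores it, so each normalized value remains uncertain by about 7–15%. Five identical samples would be expected to span roughly 0.2–0.5 cycle by chance, which is more than the observed range. Resolving even the extremes would require an error of about 0.03 cycle per sample. Single melt peaks support product specificity but say nothing about this precision.

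Extra wells would not readily rescue the ranking. Reaching that error would take some tens of wells per gene per sample, and they would all share the same reverse transcription, whose variation can itself match an 8% difference.

The five preparations are therefore indistinguishable in receptor transcript level, and a repeat would probably reorder them. Sending the 1.00 and 1.08 samples as low and high expressers would amount to picking two at random, and sequencing differences could not be attributed to receptor level. Preparations should instead be chosen on RNA integrity, purity and yield, or all five sent as replicates of one condition. A real high-versus-low comparison would require screening more samples, preferably single brains, for differences of roughly 1.5- to twofold that persist after independent reverse transcription.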